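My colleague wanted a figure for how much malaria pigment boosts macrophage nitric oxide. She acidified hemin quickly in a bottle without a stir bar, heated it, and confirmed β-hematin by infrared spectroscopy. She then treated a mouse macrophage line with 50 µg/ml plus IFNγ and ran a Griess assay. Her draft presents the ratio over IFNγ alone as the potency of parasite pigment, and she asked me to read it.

The draft's claim is premature. Her procedure favors aggregated nanocrystals, which those infrared bands cannot rule out. Weight for weight, they can give about a threefold boost in a mouse line where parasite-sized synthetic crystals give twofold. She should repeat the synthesis with stirred, dropwise acidification and 70°C annealing, then verify 0.8–1.0 µm crystals by electron microscopy.

She should not simply relabel her figure an overestimate, however. Limited evidence suggests that natural pigment can outdo acid-precipitated material of unknown size. She needs natural pigment and the verified batch on one plate, matched for heme.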